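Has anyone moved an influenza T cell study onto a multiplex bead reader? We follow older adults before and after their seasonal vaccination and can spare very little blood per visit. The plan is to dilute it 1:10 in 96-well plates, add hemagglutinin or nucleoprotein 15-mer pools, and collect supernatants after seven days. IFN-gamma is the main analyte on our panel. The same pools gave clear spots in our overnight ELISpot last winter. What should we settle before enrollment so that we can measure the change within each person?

**Best answer**

Settle the antigen format first, and order recombinant proteins for those plates. Pools that perform well in ELISpot can yield little or no IFN-gamma after a week in diluted whole blood. The long response depends on continued stimulation of proliferating cells, and blood proteases probably clear short peptides too soon. A bead reader cannot recover cytokine that was never made, so you could see no change between visits even where immunity has increased.

I would set it up this way.

1. Request low-endotoxin proteins. Exposure in EU/mL equals EU/mg × µg/mL ÷ 1,000, and staying below about 0.1 is a sensible precaution. A lot with 8 EU/mg used at 5 µg/mL gives 0.04 EU/mL.
2. Dilute blood 1:5 in RPMI with glutamine. Mix 100 µL with 100 µL of protein at 10 µg/mL, giving 1:10 blood and 5 µg/mL antigen. Pilot this volume, because the recipe is scaled down from 1 mL cultures.
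3. Include medium, mitogen, a known protein antigen and an irrelevant protein produced like your test antigens. Mitogen alone says nothing about antigen survival.
4. Incubate for seven days at 37°C in 5% CO₂, then harvest and read the supernatants.
5. Subtract each person's background at each visit, and keep the format identical throughout.

Support for this advice is preliminary, degradation is unproven, and other labs report mixed results. Before enrollment, therefore, run a known antigen in both formats, overnight and for seven days, in sensitized and unexposed donors. Almost every adult has met influenza, so choose a control antigen for which you can find both groups. Peptide responses confined to the overnight assay suggest a format artifact. Protein responses in unexposed donors suggest contamination or cross-reactivity and should inform your thresholds.

If you can only get peptides, use overnight blood or ELISpot, which favor circulating effectors. Adding more peptide or topping it up is an untested fix.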